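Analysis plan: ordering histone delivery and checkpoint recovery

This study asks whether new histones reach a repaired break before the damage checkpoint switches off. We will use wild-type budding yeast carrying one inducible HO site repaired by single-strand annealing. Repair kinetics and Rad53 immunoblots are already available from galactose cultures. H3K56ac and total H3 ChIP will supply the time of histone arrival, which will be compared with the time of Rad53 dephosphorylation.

Arrival will be timed in cultures containing 25 mM nicotinamide, added before reassembly and maintained through the final sample, with untreated cultures run alongside. Without this sirtuin inhibitor, deposited H3K56ac appears to be erased too fast to accumulate, even while the checkpoint is active. An untreated curve would probably offer no onset to measure and could wrongly suggest that recovery occurs without new histones.

1. Cutting and repair will be quantified in both conditions. Sampling will be densest around the emergence of the repair product, because the mark wanes even under inhibition and a late collection could miss it.

2. Each chromatin preparation will be divided between H3K56ac and H3 immunoprecipitations. Both will be assayed about 0.6 kb from the break and at an uncut locus.

3. We will calculate R = (H3K56ac IP/input)/(H3 IP/input) and compare it with its value before induction. The loci will be graphed separately to expose global drug effects.

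4. Arrival will be defined as the first reproducible increase at the treated break without a comparable increase at the control. The subsequent decline will not be scored as nucleosome loss, since assembly will be judged from total H3.

5. Rad53 phosphorylation will be followed in both conditions, and arrival will be compared with dephosphorylation within the same treated culture. If nicotinamide shifts repair or checkpoint timing, the order will be reported for treated cells only. Events within one sampling interval will be considered unresolved.

6. If treated R stays level, we will test the inhibitor by bulk H3K56ac immunoblot, test the antibody in an rtt109 deletion, and consider whether transcription-associated acetylation masks a small change. No arrival time will be assigned from such a curve.

This approach has little validation across strains, and rapid removal is an inference. A pilot will therefore establish the height and timing of the peak in our strain.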